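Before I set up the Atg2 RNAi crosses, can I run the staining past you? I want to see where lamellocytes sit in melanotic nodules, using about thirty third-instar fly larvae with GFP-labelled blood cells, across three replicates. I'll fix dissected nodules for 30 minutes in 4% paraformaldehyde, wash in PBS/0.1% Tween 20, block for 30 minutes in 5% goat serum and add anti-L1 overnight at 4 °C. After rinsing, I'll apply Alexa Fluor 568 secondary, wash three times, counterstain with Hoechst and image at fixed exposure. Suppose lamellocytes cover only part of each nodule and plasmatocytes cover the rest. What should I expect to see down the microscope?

Anti-L1 recognises Atilla, a surface protein present on lamellocytes and absent from ordinary plasmatocytes. Cells covering a nodule are directly exposed to antibody, so mild detergent and an overnight incubation should suffice. Poor penetration and light absorption by melanin could hide deeply buried cells, but would have little effect on the near surface.

Nodule autofluorescence or trapped secondary antibody could add red signal. To mislead, however, it would have to rival an abundant membrane antigen and follow the outlines of large, flat cells. Melanin mainly absorbs visible light, and after brief fixation, serum blocking and washing, background is more likely to be a dim haze or specks around the core. The plasmatocyte-covered areas provide a comparison within each specimen, and a few nodules without primary antibody would show the background level at the chosen exposure.

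The green pattern depends somewhat on the driver. Hemolectin reporters fade as lamellocytes mature, whereas a pan-haemocyte label persists, so a red cell with little GFP can still be a true lamellocyte.

The expected picture is a patchwork. Red sheets or arcs of large, flattened lamellocytes should cover part of each nodule, with smaller, rounder, green plasmatocytes showing little or no red over the remainder. Lamellocytes that retain GFP will show both colours. Hoechst should mark nuclei in both regions, around a melanised core that looks brown-black in transmitted light and mostly dark in fluorescence. The staining should show where the surface lamellocytes sit as planned.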